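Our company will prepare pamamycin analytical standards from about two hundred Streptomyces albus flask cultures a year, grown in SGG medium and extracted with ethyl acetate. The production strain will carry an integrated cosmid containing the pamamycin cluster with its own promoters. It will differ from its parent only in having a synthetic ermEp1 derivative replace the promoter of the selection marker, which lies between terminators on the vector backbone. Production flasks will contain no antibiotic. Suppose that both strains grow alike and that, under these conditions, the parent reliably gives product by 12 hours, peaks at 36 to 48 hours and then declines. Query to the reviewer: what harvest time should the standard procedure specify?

The parent's time course transfers only if the new promoter does nothing beyond driving the marker, so its side effects are what matter. A strong ermEp1 derivative could send transcription into neighbouring genes and change when the cluster is expressed. Here, however, it sits on the backbone between terminators, and the cluster keeps its own promoters. Terminators can leak, but the residual transcription would have to reach a limiting biosynthetic or regulatory gene to move the peak, and nothing you describe suggests that.

Extra marker protein could draw resources from production, although a substantial burden would probably show in growth, and the strains grow alike. The protein might also act on the product. You do not name the marker, but the usual resistance enzymes modify aminoglycosides or ribosomal RNA, and a lipophilic macrodiolide is an implausible substrate. The parent also already makes the same protein.

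Leaving out the antibiotic removes both selection and any effect of the drug on secondary metabolism. An integrated cosmid should be retained over a short flask culture, and the parent's timing was established under these same conditions. SGG and ethyl acetate are likewise common to both strains, so neither nutrient exhaustion nor extraction recovery gives a reason to expect a different optimum.

That leaves the choice of a point on the known curve. At 12 hours product is present but still accumulating, while beyond 48 hours it is being lost. The middle of the peak leaves room for ordinary variation between flasks, and modest differences in titre affect only yield, since standards are assigned their content after purification.

Specify harvest at 42 hours after inoculation of the production flask, with an acceptable window of 36 to 48 hours. I am confident that the parent's timing will carry over, and the promoter replacement calls for no additional precautions.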